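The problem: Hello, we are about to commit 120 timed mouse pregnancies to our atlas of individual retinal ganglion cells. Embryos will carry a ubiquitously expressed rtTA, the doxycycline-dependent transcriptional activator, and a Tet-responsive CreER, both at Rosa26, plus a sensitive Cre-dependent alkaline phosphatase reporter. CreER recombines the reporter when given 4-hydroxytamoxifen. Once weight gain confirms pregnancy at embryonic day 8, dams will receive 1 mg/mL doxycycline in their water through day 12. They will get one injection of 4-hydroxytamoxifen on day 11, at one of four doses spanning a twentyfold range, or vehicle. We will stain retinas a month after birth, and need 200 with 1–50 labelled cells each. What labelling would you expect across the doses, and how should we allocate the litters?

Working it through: The natural expectation is a graded series in which one tamoxifen dose gives sparse labelling. That depends on doxycycline inducing CreER throughout the retina by day 11, which has not been measured.

Poor drug delivery is an unconvincing objection, since doxycycline crosses the placenta and three days should suffice. Excessive leak is possible with a sensitive reporter, but requiring both transcription and ligand should restrain it, and vehicle litters would reveal it.

Promoter competence is harder to dismiss. Rosa26 supports expression from its own promoter, but does not guarantee that an inserted Tet promoter stays inducible. As background knowledge, idle Tet promoters are prone to silencing in mice, and extensive DNA methylation is laid down around implantation. Waiting until day 8 leaves this promoter idle throughout that period. If it closes, most retinal progenitors will contain rtTA but make no CreER, and extra tamoxifen cannot compensate. Some Tet systems do respond to late induction, so this is a risk, but the timing favours it.

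Rare escaping cells might seem to provide the desired sparseness. However, the retina at day 11 consists mostly of dividing progenitors, so one recombination event can produce a mixed clone exceeding fifty cells. A low average could therefore conceal many blank retinas and a few crowded patches, with hardly any traceable ganglion cells.

On balance, the prediction is little or no labelling at all four doses, with occasional clusters and a weak dose response, and almost none with vehicle. Confidence in silencing is only moderate, but confidence that the full commitment is premature is high.

Allocate twelve litters now and hold back 108. Give six doxycycline from the morning of the plug, accepting some nonpregnant females, and six the planned schedule. Within each group, assign three to the highest tamoxifen dose, two to the lowest and one to vehicle. Score isolated ganglion cells and clusters at one month. Much stronger labelling after early doxycycline would support silencing, and the remaining pregnancies should be committed only once a schedule yields usable retinas.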